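Can a tag reverse the answer to an experiment? The enzyme Parkin ordinarily needs its own activity to build up on damaged mitochondria. An inactive mutant with a small tag therefore stays mostly dispersed, but with a self-associating tag it collects there, probably because linked molecules dock together. The two constructs support opposite conclusions, and each looks convincing when seen alone.

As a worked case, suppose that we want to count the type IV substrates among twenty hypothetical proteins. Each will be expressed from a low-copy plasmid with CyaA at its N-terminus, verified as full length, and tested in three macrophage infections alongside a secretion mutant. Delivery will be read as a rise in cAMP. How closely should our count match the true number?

Every candidate appears in only one engineered form. Because an appendage can make or break molecular contacts, the behaviour of that form may differ from the protein's own. CyaA is the appendage here, and delivery replaces mitochondrial recruitment. The error runs the other way, however: Parkin's tag supplies an ability, whereas CyaA may remove one, perhaps by masking a signal or disturbing folding. Our count is therefore a minimum, with a shortfall of unknown size that three infections will do nothing to reveal.

For Parkin one varies the kind of tag, but here one varies its position. Most known signals being C-terminal does not stop some substrates from requiring C-terminal CyaA for efficient delivery, and proteins with the same domain may favour different ends. Make forty constructs, two per candidate, and never average the pair. Count a protein when either fusion gives reproducible, secretion-dependent cAMP above background. Until both have been tested, a negative remains inconclusive.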